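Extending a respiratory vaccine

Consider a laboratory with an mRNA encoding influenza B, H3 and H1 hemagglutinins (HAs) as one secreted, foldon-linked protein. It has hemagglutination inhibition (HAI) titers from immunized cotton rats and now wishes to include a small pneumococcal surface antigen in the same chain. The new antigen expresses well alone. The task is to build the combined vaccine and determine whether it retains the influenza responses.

The most consequential choice is where the new antigen goes. A construct map makes domains look like interchangeable blocks, and the front often seems a convenient place for a small one. Influenza B HA, however, can lose immunogenicity when a domain precedes it. The loss may extend to the adjacent HA, and it can occur despite flanking foldons and long linkers. A need for a free N-terminus during folding is a possible but untested reason.

Begin, therefore, with the signal peptide and place B HA directly after it. Follow with H3 and H1, which tolerate downstream positions, and finish with the pneumococcal antigen.

Next, build the junctions. Use complete HA ectodomains, and separate successive antigens with a foldon flanked by glycine-rich linkers. Three foldons in one chain are acceptable. A linker of 37 residues after each is a reasonable default, though any advantage over a short one is uncertain. Both linker length and membrane anchoring are secondary to order.

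After confirming secretion of the full-length product, immunize parallel groups with the extended and original fusions. This layout rests on sparse mouse evidence with one B strain, so a new species and an unfamiliar antigen call for direct testing. Where resources allow, include a version with the new antigen at the N-terminus. Measure HAI against every influenza component, as well as antibody binding to the added antigen.

Finally, express each HAI comparison as a geometric mean titer ratio, 2^d, where d is the mean log2 titer of the candidate group minus that of the original. Calculate a confidence interval for d and transform its ends in the same way. A ratio of 0.5 represents a halving, while a wide interval spanning 1 leaves the question open. If fusion proves costly, keep the original HA chain and co-formulate the new antigen as a second mRNA.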